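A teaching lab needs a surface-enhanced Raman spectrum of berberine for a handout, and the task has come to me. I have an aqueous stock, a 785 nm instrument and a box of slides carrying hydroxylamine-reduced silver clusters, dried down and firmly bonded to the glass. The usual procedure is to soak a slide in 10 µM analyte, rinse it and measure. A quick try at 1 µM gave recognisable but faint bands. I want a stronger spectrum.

Is there any reason to avoid the usual higher concentration? There would be if I were adding berberine to a salt-free suspension of this silver. In that case the analyte creates the aggregates, and the signal is absent at 0.1 µM, greatest near 1 µM and severalfold lower at 10-100 µM. I would then choose the dose with help from the strength of the extinction band near 700 nm, because coverage estimates and the mere appearance of clusters would not find it.

But my clusters are already formed and bonded to glass. Berberine cannot decide how they assemble, so that cause of signal loss is absent. Adding more should mainly fill more of the existing sites, with the signal rising and then levelling off. Faint bands at 1 µM are consistent with partial coverage.

I will follow the normal procedure and soak a fresh slide at 10 µM, rinse it and record several spots to average out unevenness. A slide soaked in water will serve as the blank. If the berberine bands stand clear of that background, the averaged spectrum goes into the handout.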